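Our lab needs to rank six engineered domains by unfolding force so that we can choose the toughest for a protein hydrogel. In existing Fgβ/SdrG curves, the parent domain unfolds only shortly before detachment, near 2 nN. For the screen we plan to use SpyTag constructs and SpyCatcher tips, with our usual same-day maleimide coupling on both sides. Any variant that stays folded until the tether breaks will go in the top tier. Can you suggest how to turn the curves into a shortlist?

Your shortlist depends on the tethers outlasting the domains, and the new ones may not. All six variants could land in the top tier, including some weaker than the parent.

Your present reach probably comes from reusing anchors: successive reversible pulls promote hydrolysis of the succinimide ring, leaving a stronger attachment. Spy capture loads each tether once, before much strengthening can occur, so expect earlier breakage.

Before cloning everything, measure the parent in the Spy format. This is how you learn the size of the loss, which cannot be predicted from the sparse evidence available. If its unfolding step becomes rare or disappears, build the panel with Fgβ instead. Should covalent capture be essential, try another anchor chemistry on both sides and verify that the parent's step returns.

Then rank the variants at comparable loading rates, using single tethers with the correct fingerprint. Record every curve without target unfolding as a lower bound at its detachment force, and retain it in the analysis. Promote a variant that never unfolds only if its tethers reached forces that unfold its rivals.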